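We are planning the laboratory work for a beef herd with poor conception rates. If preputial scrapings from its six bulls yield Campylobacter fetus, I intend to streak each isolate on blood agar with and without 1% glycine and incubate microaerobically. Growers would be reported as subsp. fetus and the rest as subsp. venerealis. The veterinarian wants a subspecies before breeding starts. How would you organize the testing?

Add genetic confirmation for every isolate before issuing a final name. Venerealis, biovar intermedius included, can form colonies on 1% glycine, so your scheme could pass a bull with a notifiable infection. The evidence on this tolerance is limited, and nobody has established how widespread it is.

Test for ISCfe1, which points to venerealis. Within that subspecies, tcyB is present in intermedius and absent from classical strains. Both markers occasionally mislead, so use genome phylogeny when results conflict.

If you must give an interim biochemical answer, check your agar first. Plate several genotyped strains of both subspecies, including intermedius, at 0, 1.0, 1.1, 1.2 and 1.5% glycine, using duplicates, equal inocula and blind reading. Start by requiring growth above 1.1% for fetus, a workable rule that has not been shown to beat the standard one. Move the cutoff to wherever your controls separate, keeping 1% if only fetus grows there. Overlapping limits or mismatched duplicates mean the subspecies is undetermined.

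Tell the veterinarian that plate results are presumptive, and clear no culture-positive bull on glycine alone.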